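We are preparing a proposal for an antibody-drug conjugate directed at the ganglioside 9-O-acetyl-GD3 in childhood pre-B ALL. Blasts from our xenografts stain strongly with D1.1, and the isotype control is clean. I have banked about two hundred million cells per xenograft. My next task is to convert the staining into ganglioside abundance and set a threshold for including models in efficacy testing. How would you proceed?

First establish which molecules carry the signal. A clean isotype control cannot tell you that. D1.1 binds numerous proteins in pre-B ALL lysates, possibly through sugars resembling those of the ganglioside, so a staining threshold could admit models with little of your intended target.

Begin with a Western blot of cells lysed in 1% Triton X-100, pH 7.4. Although the named antigen is a lipid, expect a ladder of bands, with species around 100 and 75 kDa. O-acetylated sialic acids on proteins can withstand the gel and transfer. Compare neighboring strips probed with D1.1, anti-nucleolin and esterase-inactive hemagglutinin-esterase Fc, which recognizes 9-O-acetyl sialic acid.

Next, capture O-acetylated material on Cancer antennarius lectin with 50 mM calcium chloride and release it with 200 mM citrate. Run the starting, unbound and eluted fractions together. Only a few reactive proteins should be captured, and the rest cannot be presumed O-acetylated.

Add sialidase to some eluate. Look for loss of the 100 kDa band, attributed to sialylated nucleolin, and movement of nucleolin to around 75 kDa. D1.1 may still detect a doublet there. That could be sialic-acid-independent binding or incomplete digestion, since Clostridium perfringens sialidase favors α2,3 linkages and O-acetylation may hinder it.

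Then blot immunoprecipitated nucleolin with D1.1, and send unidentified bands for mass spectrometry. Direct evidence of nucleolin binding exists for clone M-T6004, but the D1.1 assignment is inferred, and the expected pattern comes largely from one line.

Expose matched strips to active 9-O-acetylesterase, inactive enzyme or buffer. A band is O-acetylated if only active enzyme removes Fc probe binding. Repeat with D1.1 to learn whether it needs that modification too.

Finally, measure the ganglioside by mass spectrometry of lipids prepared without alkaline treatment. Set your threshold on those values, and list reactive proteins as possible additional targets of the conjugate.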